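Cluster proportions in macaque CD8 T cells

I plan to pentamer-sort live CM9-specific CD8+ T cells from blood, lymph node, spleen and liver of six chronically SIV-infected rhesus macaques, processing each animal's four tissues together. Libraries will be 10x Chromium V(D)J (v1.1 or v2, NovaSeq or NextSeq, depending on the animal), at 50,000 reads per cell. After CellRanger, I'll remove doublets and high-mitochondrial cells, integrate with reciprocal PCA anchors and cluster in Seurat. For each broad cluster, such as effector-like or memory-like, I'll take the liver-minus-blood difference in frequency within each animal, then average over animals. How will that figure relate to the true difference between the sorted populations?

If I picture myself as a CM9-specific cell in the liver, my journey to the chip is rougher than that of my counterpart in blood. I am dissociated, perhaps with warm enzymes, then washed, stained and left waiting for the sorter. Within minutes of warm handling I can induce FOS, JUN and heat-shock transcripts, and pentamer binding may add some receptor signalling. Once chilled, though, I transcribe very little. To change the answer, these few hours would have to overwrite a granzyme-rich effector programme or an IL7R- and TCF7-rich memory programme. I am much more likely to keep that identity with a stress signature on top, which matters mainly for fine activation clusters.

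Next I might die or be discarded for high mitochondrial content. Losses before sorting are outside the comparison, since the target is the sorted population. Later losses matter only if they are selective. As a rough illustration, losing an extra tenth of the effectors from an evenly split liver sample moves their frequency by under three percentage points. That could blur a tiny difference, but hardly a substantial one.

Finally, my RNA meets a particular kit and sequencer. Could I cluster by chemistry? My animal's blood cells meet the same kit and machine, so shared shifts largely cancel in the subtraction. Chemistry would have to misassign many cells across broad boundaries despite integration, which is unlikely. Reciprocal PCA is also fairly conservative, so it should not merge well-separated states.

I therefore expect the averaged liver-minus-blood figure to be a good estimate of the true difference between the sorted populations, with the same direction and approximately the same size. Borderline assignments may shrink it slightly, but I see no reason for a large systematic distortion, and I would run the analysis as planned.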